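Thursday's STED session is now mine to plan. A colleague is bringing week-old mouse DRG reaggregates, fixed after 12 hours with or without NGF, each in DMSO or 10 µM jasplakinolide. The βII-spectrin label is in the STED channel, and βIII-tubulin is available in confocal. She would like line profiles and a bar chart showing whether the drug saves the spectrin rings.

My habit is to hunt for bright spectrin and zoom in, which would flatter this drug. It preserves the repeat in most places at this concentration, but some lengths of axon lose spectrin, and I would steer straight past them. Deprivation behaves differently, blurring the repeat while coverage holds. Changing microscopes does nothing to remove that distinction, so she needs two charts.

I will navigate by tubulin and mark thin, unbundled axons at least 3 mm or so from the somata, stopping 40 µm short of the tips. There are hints that healthy axons have poor periodicity nearer the somata, so I will compare positions on her untreated coverslip.

For the first chart, I will threshold confocal overviews of both labels against background and calculate the share of tubulin centerline that has spectrin. For the second, I will autocorrelate STED intensity profiles and subtract the 95 nm trough from the 190 nm peak. Blank windows could pass for disorder, so I will run that both with and without them. Since the patchy loss comes from just one culture system, her drug-with-NGF sample must tell me its size.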